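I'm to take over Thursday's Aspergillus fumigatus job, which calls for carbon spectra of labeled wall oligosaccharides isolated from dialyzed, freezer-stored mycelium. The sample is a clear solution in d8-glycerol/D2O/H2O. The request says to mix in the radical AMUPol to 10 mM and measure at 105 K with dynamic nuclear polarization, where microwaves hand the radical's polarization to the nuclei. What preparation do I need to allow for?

The source makes me think of grinding. Previously frozen, dialyzed A. fumigatus mycelium shows no enhancement when merely mixed with radical, and about thirtyfold when ground in it. But that concerns intact material, and my sugars are already dissolved. There is no wall to enter, no clump to break and no trapped water to blend with glycerol. Mixing puts the radical and sugars in one uniform liquid, leaving grinding nothing to do. I'll mix in the AMUPol, load the rotor and run the job as requested.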